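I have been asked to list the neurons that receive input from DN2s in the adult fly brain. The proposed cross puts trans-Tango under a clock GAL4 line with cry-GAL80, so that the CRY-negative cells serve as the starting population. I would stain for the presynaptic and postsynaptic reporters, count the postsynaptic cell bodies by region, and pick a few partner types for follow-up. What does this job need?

The postsynaptic signal will not tell me which starting cell induced it, so everything rests on who still has active GAL4. Adding cry-GAL80 does not settle that. It is known to leave s-LNvs and DN1as labeled with one clock driver, and if mine behaves likewise, their partners could enter my DN2 list.

I will first compare roughly ten brains with GAL80 and ten without, using one bright, non-stochastic reporter and fixed settings. With PER and PDF staining, I can score every group in the parent pattern. Even dim survivors mean a mixed starting population, with fibers and partners only tentatively assigned.

In that event I need narrower lines, and each has a limit. The R43D03-AD; VT003234 split is too weak to show the DN2s themselves in trans-Tango, so I will check its anatomy separately with cytosolic 20xUAS-6xGFP. Clk9M-GAL4 with Pdf-GAL80 sometimes includes DN1as, which Pdf-GAL80 does not target. I will set up both crosses now and give follow-up priority to partners that turn up in both.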